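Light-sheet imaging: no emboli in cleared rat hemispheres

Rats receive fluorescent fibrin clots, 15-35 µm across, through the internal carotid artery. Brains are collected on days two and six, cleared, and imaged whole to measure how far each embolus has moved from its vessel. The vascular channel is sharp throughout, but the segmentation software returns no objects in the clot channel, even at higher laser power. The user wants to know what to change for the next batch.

Collect the next brains within hours of injection, and mix non-degradable microspheres into the clot suspension. In rats, fibrin clots this small can become undetectable in both vessels and parenchyma within 24 hours. A schedule spanning days suits clots in mice or beads in rats, but here even a whole hemisphere may contain nothing to detect.

1. Run a pilot with collection immediately after injection and at 1, 3, 6 and 24 hours. These times are untested starting points. The evidence for rapid loss is thin, and your preparation may behave differently.

2. Put the immediate group through the full clearing procedure. Visible clots confirm that they arrive and that their dye survives processing.

3. Give every rat a known number of polystyrene beads in a second color, keeping the dose low because beads cause occlusion and leakage. Test them in your clearing reagents first, since some organic solvents dissolve polystyrene. Exclude brains with few or no beads as failed injections.

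4. Count both particles in the same volume. The fraction remaining is the clot-to-bead ratio at a given time divided by that ratio in the immediate group. Fragmentation can inflate it. Schedule the main experiment while enough clots remain to score.

5. Label perfused vessels with intravenous lectin and stain for laminin. Classify each particle as within the lumen, outside the lumen but within laminin, or beyond laminin. Where there are none, report the volume searched and leave the proportions undefined.

6. To follow movement across the wall over several days, use beads as the emboli, without applying their rates to fibrin.

If the immediate group is positive, later brains containing only beads support clearance. Deciding whether clots dissolved in the lumen or crossed the wall first requires early or live imaging, or impaired fibrinolysis.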